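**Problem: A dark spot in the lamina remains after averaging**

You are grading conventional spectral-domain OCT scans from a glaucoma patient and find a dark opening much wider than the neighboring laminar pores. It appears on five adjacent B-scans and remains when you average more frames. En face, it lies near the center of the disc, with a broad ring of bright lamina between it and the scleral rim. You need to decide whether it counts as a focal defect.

**Likely cause:** This is probably a laminar hole, provided a vessel does not account for it.

Persistence across slices can mislead when a dark band lies against the sclera. There, birefringent collagen can alter the light's polarization and imitate disinsertion, which calls for polarization-independent imaging or a qualified report. Your opening is central and is separated from the sclera by well-imaged tissue. The border artifact has not been shown to mimic such holes, so standard grading is appropriate.

**Action:** Overlay the scan on the fundus image and follow the central retinal vessels, since their trunks pass through this region. In each B-scan, look for a dark column that begins above the lamina, which would indicate a shadow. Confirm that the opening interrupts the anterior laminar surface and exceeds your protocol's minimum dimensions.

**Resolution:** If it passes these checks, log it as a central laminar hole with its size and position. There is no reason to move this patient to another scanner or to add a birefringence disclaimer.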